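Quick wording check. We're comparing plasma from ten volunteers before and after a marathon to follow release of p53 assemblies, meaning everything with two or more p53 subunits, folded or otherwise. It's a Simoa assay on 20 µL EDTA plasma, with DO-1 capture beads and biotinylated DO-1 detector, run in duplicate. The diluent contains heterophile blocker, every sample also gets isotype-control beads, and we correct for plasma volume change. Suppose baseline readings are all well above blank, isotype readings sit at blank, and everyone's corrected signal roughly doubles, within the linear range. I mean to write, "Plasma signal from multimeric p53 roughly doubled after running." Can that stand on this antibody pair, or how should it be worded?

DO-1 recognizes a short linear epitope near the N terminus of p53, present once per subunit. A monomer captured on a bead has its only site occupied and cannot bind the detector. An assembly with two accessible sites can bind both antibodies, survive washing and generate signal. Because the epitope does not require a folded core, dimers, tetramers and misfolded aggregates can all contribute. That would undermine a claim about aggregates specifically, but it matches the stated definition.

Some assemblies will go uncounted. Subunits lacking the N terminus are invisible, modifications or binding partners can mask the epitope, and weak complexes may separate during dilution and washing. Larger assemblies may also be captured and labelled more efficiently. These effects prevent equating a doubled reading with exactly twice the number or mass of assemblies. The proposed sentence, however, claims only a change in signal, measured within the linear range in paired samples.

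The remaining question is whether something else could connect bead and detector. Heterophile antibodies are the obvious candidate in a sandwich using the same mouse antibody twice, but the blocker and blank isotype readings argue strongly against them. Those readings also weigh against monomer or detector simply sticking to beads. Baselines well above blank make the ratios meaningful, and the plasma volume correction addresses concentration through fluid loss. A consistent doubling in all ten volunteers, measured in duplicate, is unlikely to be assay scatter.

The sentence can stand as written: "Plasma signal from multimeric p53 roughly doubled after running." With multimeric defined as two or more subunits regardless of folding, this antibody pair and these controls support it with good confidence.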